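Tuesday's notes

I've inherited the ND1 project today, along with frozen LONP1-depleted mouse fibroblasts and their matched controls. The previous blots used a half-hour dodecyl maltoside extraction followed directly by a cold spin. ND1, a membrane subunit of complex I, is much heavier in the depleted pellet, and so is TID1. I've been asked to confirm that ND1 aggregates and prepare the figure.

My instinct is to keep extraction gentle, but then easily dispersed ND1 would count as aggregate. I need each lysate spun both untreated and sonicated. The pulses must come before centrifugation, in detergent, and I'll start with eight of 5 seconds on ice.

Then I'll compare ND1's pelleted share of the total, checking that TID1 stays down in depleted samples while SOD2 and VDAC come out. If the excess over controls persists, I can argue for aggregation. If it vanishes, I have detergent-insoluble, sonication-sensitive ND1, and the figure needs a different conclusion.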